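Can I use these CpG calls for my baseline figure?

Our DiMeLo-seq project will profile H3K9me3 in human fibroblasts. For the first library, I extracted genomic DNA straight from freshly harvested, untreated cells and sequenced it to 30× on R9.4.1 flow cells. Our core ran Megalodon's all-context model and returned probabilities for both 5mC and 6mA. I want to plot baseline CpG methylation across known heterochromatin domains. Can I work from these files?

A CpG's nanopore signal depends on the bases physically surrounding it, including any modifications they carry. That becomes a problem for Megalodon's all-context model when an enzyme such as Hia5 has added 6mA nearby. On those R9.4.1 reads its CpG accuracy deteriorates, and Nanopolish or nanoHiMe is the better choice.

Your DNA, however, came directly from untreated human cells and never met an adenine methyltransferase. Megalodon performs well on such material, so go ahead with the files you have. The 6mA probabilities appear simply because the model always reports them, and they do not show that the sample was labelled.

Keep the cytosine calls at reference CpGs, apply your usual confidence and coverage filters, and divide methylated calls by all confident calls at each site. Then summarise those fractions across your domains. If bisulfite data exist for these fibroblasts, comparing against them is a sensible routine check. Revisit the choice of caller when you sequence the Hia5-labelled libraries.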